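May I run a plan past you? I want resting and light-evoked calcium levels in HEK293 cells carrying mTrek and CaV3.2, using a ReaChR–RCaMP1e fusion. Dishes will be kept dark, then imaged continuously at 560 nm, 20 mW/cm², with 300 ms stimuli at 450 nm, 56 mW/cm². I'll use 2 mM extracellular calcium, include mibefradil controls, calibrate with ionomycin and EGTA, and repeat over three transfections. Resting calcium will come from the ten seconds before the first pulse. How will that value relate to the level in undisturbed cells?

If your resting value turned out wrong despite good controls, I would look first at switching on the imaging light. ReaChR is a red-shifted channelrhodopsin that responds strongly at 560 nm. Your 20 mW/cm² delivers roughly five to ten photons per molecule per second, and the channel takes on the order of a hundred milliseconds to close, so a substantial fraction should be activated. Allowing for weaker absorption at 450 nm, the imaging light is roughly comparable to your stimulus, and it stays on.

Could mTrek hold the voltage down? It will oppose the photocurrent, but it also keeps CaV3.2 available, and modest depolarization can bring that channel into its window of sustained calcium entry. If your pulses can recruit it, the imaging light probably can too. Your controls would miss this, because ionomycin and EGTA would faithfully calibrate an already disturbed level, while a drop with mibefradil would look like ordinary resting channel activity.

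Your ten-second baseline will therefore most likely overestimate calcium in undisturbed cells, even if it looks flat. The pulse responses will probably be understated too, given the raised baseline, ReaChR desensitization and CaV3.2 inactivation. Record from the instant the shutter opens on dark-adapted cells, and estimate rest from the first few tens of milliseconds, looking for a subsequent rise. Then use brief, dim, widely spaced exposures, reducing the dose until the baseline stops changing. A nonconducting ReaChR fusion would give you an independent resting reference.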